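What survives a preparation is seldom a miniature of what entered it, since recovery depends on where things sit and what they catch on.

In crabs, one molting hormone is stored in small parts of a fragile organ. If these are lost in dissection, the hormone seems almost exhausted, although a control peptide spread throughout the organ hardly changes.

In marine sampling, cartridges intended to exclude large plankton also take out bacteria, probably within the depth of their fibres. The rating promises only to stop big particles. In either case, an apparently harmless handling step takes away the very thing being sought.

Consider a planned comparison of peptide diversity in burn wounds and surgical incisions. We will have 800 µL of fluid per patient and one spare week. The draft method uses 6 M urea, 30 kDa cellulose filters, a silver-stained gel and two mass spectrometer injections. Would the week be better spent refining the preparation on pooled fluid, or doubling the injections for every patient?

The method discards part of each sample before anything is measured. Target associated with that part disappears however carefully the remainder is studied. The membrane resembles the cartridge, and the retained proteins resemble the lost tissue: both probably take peptides with them. Diversity will read low. If the two fluids hold peptides differently, which is only a suspicion, the comparison will also be distorted.

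Spend the week on the preparation. A coarser filter helps with seawater, but here it would admit unwanted proteins, and the established improvement is chemical. Urea alone leaves wound-fluid filtrates peptide-poor, whereas prior addition of 0.05% RapiGest or 0.1% trifluoroacetic acid enriches both the gel and the identification list. Run these three conditions on 100 µL aliquots of the pool, allowing 30 minutes before filtration. Adopt the buffer giving most unique peptides, since protein counts can hide the difference, and interpret no sparse urea-only lane until its fluid has been re-extracted.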